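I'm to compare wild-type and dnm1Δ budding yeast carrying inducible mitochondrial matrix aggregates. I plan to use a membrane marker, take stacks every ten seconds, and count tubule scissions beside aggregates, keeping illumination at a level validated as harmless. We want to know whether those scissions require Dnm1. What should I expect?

Light damage could fragment mitochondria, but the validated exposure covers that.

This does resemble experiments in which one component is removed and a backup conceals the loss. For that, the backup must deliver the thing being measured. When the measure is aggregate retention, dnm1Δ has such a backup, because its fusion-built nets gather aggregates and hold them in the mother.

My measure, though, is the cut itself. Gathering aggregates in a net doesn't sever a tubule, so it can't restore my signal.

The single knockout will do. Since Dnm1 drives mitochondrial fission, I expect scissions beside aggregates in wild type and essentially none in the mutant. I'll film both for equal periods, score the movies, and report events per aggregate per minute.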